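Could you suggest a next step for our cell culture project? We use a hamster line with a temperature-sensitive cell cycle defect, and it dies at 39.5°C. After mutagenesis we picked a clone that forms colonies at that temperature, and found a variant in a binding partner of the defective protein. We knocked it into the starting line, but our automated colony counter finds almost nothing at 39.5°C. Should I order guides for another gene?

Try slightly cooler incubators first. Your clone may survive through this variant plus others, so the variant alone could improve function yet produce no colonies at 39.5°C. Culture the starting line at 39, 38.5°C and onward until a few colonies form, checking temperature beside the dishes. At each half degree, compare colonies per cell seeded for the starting line, knock-ins and selected clone. A knock-in advantage limited to milder heat means partial suppression. Abandon the variant only if no advantage emerges and correcting it in the selected clone leaves survival intact.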